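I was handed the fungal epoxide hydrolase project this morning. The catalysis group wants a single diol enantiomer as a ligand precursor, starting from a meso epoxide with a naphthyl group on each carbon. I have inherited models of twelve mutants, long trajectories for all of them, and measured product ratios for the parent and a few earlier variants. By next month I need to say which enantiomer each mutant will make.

A quick tally of attack-ready frames could give me the wrong enantiomer about half the time. Those naphthyls probably clash and conjugate most at the transition state, which my trajectories never visit. So I need both competing transition states, optimized with dispersion-corrected DFT in a 300–350-atom active-site cluster. I'll take ΔΔE as unwanted minus wanted and estimate ee ≈ tanh(ΔΔE/2RT). Support for this is narrow, so I must first reproduce known variants of opposite preference. Even then, I'll believe the sign more than the magnitude.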